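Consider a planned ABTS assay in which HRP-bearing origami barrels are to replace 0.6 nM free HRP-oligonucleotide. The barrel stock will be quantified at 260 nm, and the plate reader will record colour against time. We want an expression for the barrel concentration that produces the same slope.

Measure both reagents' activity per mole in your assay mixture before choosing a concentration. In the proportional range, blank-corrected initial slopes obey v(free) = aC(free) and v(barrel) = nbC(barrel), where n is enzymes per barrel, and a and b are the free and housed enzyme's activities.

DNA absorbance supplies neither n nor b. Their product can lie well above or below a, and laboratories' results disagree. The slopes, however, give it directly:

r = nb/a = [v(barrel)/C(barrel)] ÷ [v(free)/C(free)].

Equal slopes require C(barrel) = C(free)/r, so use 0.6/r nM barrels.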